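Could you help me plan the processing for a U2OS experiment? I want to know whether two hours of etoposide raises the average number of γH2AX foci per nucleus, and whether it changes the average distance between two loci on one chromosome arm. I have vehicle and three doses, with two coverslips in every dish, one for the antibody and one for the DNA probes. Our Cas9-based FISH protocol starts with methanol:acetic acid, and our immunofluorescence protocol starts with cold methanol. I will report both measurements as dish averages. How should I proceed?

Run both protocols as written. Methanol:acetic acid causes trouble when it reaches cells before their histones have been stained, because it extracts the proteins that the antibody needs. When both signals must come from one cell, the remedy is to finish antibody staining before the acid. Your antibody has its own coverslip, however, which never meets acid, and dish averages do not require both signals in the same nucleus.

1. At the end of treatment, move the two coverslips from each dish into separate labeled plates and fix them at the same time.
2. Fix the antibody coverslip in prechilled 100% methanol for 5 minutes at −20°C, then wash it in PBS.
3. Block in 1% BSA and incubate with anti-γH2AX overnight at 4°C. Wash, apply the fluorescent secondary for one hour at room temperature, and wash again. Counterstain the DNA and mount. Include a spare coverslip without primary antibody to show the background.
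4. Fix the FISH coverslip in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, then wash it three times in PBS.
5. Carry out Cas9 nickase binding, helicase unwinding and probe hybridization at 37°C, then wash, counterstain and mount as usual.
6. Image each assay with constant settings across doses. Start with about 50 cells per condition per replicate, and adjust that number once you know the variance.
7. Count foci with one threshold for all antibody coverslips, and measure locus distances on the FISH coverslips. Average each measurement by dish, then compare doses across independent experiments.

These data will tell you how each measurement responds to the drug, though not whether the two are linked within a cell. If you later want both on one coverslip, check first that staining before acid reproduces your methanol-only counts, since labs have had mixed results with it.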